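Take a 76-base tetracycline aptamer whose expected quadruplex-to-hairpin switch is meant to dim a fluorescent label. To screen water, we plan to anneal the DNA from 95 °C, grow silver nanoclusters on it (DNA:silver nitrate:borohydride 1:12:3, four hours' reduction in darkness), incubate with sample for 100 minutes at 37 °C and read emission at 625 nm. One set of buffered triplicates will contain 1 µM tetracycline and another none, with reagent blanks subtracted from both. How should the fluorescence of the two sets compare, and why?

After annealing, the DNA meets silver ions, which bind mainly to cytosine and guanine and could bridge bases strongly enough to lock its fold. To abolish the response, however, silver would have to disable most of the fluorescent strands. There are only twelve silver ions per 76 bases, and borohydride, which supplies several electrons per molecule, gathers much of that silver into small clusters. Much of the strand should remain free, so a weakened response is more plausible than complete locking.

During the four-hour wait, residual borohydride largely decomposes. The strand then has 100 minutes at 37 °C to bind tetracycline and rearrange, which is ample. Clusters may age during this incubation, but they do so in both sets, and most of the tetracycline should survive. At 1 µM, the drug absorbs too little light to cause appreciable dimming by optical screening.

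The tetracycline triplicates should therefore show lower blank-corrected emission at 625 nm than those without it. Binding is expected to favour the hairpin, changing the bases surrounding the clusters and reducing their fluorescence. The size of the decrease depends on aptamer concentration and affinity, and dimming alone would support the proposed structural switch without proving it.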